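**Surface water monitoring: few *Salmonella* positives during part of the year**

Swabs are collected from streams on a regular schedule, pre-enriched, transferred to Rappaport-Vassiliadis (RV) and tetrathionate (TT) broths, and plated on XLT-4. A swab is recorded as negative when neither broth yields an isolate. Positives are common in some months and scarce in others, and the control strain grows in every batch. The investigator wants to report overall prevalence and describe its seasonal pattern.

Such data arise when *Salmonella* becomes scarce, but also when it grows in the pre-enrichment and then fails in both broths. These failures can last for months and may cost one positive in ten or more. Water-stressed cells possibly tolerate the broths poorly, which a healthy control cannot reveal.

The essential fix is to plate the pre-enrichment itself before scoring any sample negative. Work at BSL-2.

1. Shake each swab in 100 mL buffered peptone water with 40 mg/L novobiocin at 42°C for 20–24 hours.
2. Transfer 1 mL into 10 mL TT and 0.1 mL into 10 mL RV. Incubate for 20–24 hours at 37°C, noting that standard methods hold RV near 42°C.
3. **Streak the pre-enrichment directly onto XLT-4 that day.** Otherwise, refrigerate it and streak it if both broths fail, accepting possible storage losses.
4. If available, inoculate modified semisolid RV with 0.1 mL pre-enrichment and incubate at 37°C for 20–24 hours.
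5. Streak each broth and any spreading semisolid growth onto separate XLT-4 plates. Incubate all plates at 37°C, reading at 24 and 48 hours.
6. Purify up to three suspect colonies and confirm by agglutination or PCR.
7. Score a confirmed isolate from any route as positive. Record "not detected" only when every route is negative.

Each month, divide the positives missed by both broths by all positives, and see whether including them changes the seasonal pattern. Keep routes constant across the periods you compare. Samples positive only in pre-enrichment often fail amplicon-based serotyping, so count those as positive with missing serovar data.

The evidence is limited, and the stress explanation is untested. Gains may differ with RV at 42°C or with plain pre-enrichment at 37°C, where competitors could overgrow the plate. Your records by route will show the local benefit. Keep the broths, because direct plating has not been shown to replace them.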